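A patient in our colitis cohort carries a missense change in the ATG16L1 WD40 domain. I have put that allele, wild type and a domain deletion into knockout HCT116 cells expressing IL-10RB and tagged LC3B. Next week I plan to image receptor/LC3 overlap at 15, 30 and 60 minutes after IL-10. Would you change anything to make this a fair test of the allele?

I would put all three lines into bafilomycin A1 beforehand. Extra time points are unlikely to help, because each receptor probably leaves the LC3 compartment quickly, making even wild type look negative. Try 100 nM for 90 minutes, then 50 ng/ml IL-10 plus drug for 30 minutes, and count the percentage of receptor vesicles with LC3. Needing the WD40 domain does not mean this signal will vanish under bafilomycin. Evidence for subtle alleles is lacking, so interpret yours only once wild type clearly exceeds the deletion.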